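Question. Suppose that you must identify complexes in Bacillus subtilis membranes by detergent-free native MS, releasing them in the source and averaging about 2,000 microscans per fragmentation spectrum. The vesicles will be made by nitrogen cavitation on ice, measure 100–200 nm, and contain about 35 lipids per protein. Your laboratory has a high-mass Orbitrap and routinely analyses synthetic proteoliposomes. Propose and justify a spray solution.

Model answer. Heat damage during vesicle formation is the obvious concern, but cavitation on ice avoids the local heating of sonication.

More important is that the laboratory's experience comes from a dilute artificial model, whereas the real material is crowded. The treatment needed to free a component probably scales with how much matrix surrounds it, while crowding makes particles more likely to stick together. Moving from model to specimen can therefore change the main difficulty from release to stability.

Here the matrix is lipid, of which synthetic liposomes have up to 1,000 molecules per protein. Their usual preparation removes all glycerol and adds a strong supercharger. With only 35 lipids per protein, that strength is probably unnecessary, and aggregation could end the spray before enough fragment signal accumulates. Complexes that were present would go unidentified.

The supercharger should instead be matched to the lipid-to-protein ratio. Plain glycerol is a mild one that also stabilises membranes, and it serves both purposes in bacterial vesicles of similar density. Clean up on a 100 kDa filter, and make the final sample 500 mM ammonium acetate, 5% (v/v) glycerol and about 300 μg/mL protein.

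The evidence comes from a single bacterial system, so this concentration is a starting point. Spray portions with and without glycerol from matching 4–5 μm emitters, holding the collision cell near 5 V and all other settings constant. Adopt the glycerol solution if it resolves more complexes and its signal outlasts the full acquisition.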